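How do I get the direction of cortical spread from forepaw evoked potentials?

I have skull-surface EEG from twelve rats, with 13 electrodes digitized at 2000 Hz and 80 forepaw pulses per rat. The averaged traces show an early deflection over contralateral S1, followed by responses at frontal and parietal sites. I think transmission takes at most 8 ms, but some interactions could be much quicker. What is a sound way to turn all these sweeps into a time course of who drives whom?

Estimate connectivity sweep by sweep with a General Linear Kalman Filter, then take the mean.

Your software may accept all 80 sweeps for one joint fit, which looks like the efficient option. At 2000 Hz with the usual constants of about 0.02, though, its fast adaptation makes the estimates noisy, and false links multiply as lags are added. S1 can end up indistinguishable from other electrodes while goodness of fit remains excellent. Separate fits let those errors be smoothed down, with the drawback of delayed peaks.

Here is the recipe.

1. Leave the data at 2000 Hz, given your uncertainty about the fastest interactions.

2. Use 16 lags, which is 8 ms times the sampling rate. When order criteria point different ways, favor a little extra.

3. Pick starting values between 0.02 and 0.05 for both the noise covariance constant and the coefficient drift constant.

4. Run a fresh filter on each sweep to get the matrices A_r(t), one per lag r.

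5. Evaluate A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000), followed by |A_kj|² / Σ_m |A_km|². This is squared partial directed coherence from electrode j to electrode k. Take its mean across sweeps and your frequencies of interest.

6. Treat S1 as a positive control. Where its total outflow peaks, calculate how far it exceeds the next best sender. Bootstrap over rats and require the lower 95% limit to be positive.

7. Ask separately whether that peak comes at a believable time, and whether S1's expected targets beat control electrodes at matching distances.

8. Try adjacent orders and constants. The recommended numbers haven't been widely validated, so your conclusion should survive small changes.

Save joint fitting for timing-critical questions with known timescales. You would antialias, drop to 500 Hz and four lags, and use constants of 0.02–0.05. Merely trimming the order is unlikely to help. Staying at 2000 Hz with constants around 0.001 is another possibility, but it is slower to adapt and less proven.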